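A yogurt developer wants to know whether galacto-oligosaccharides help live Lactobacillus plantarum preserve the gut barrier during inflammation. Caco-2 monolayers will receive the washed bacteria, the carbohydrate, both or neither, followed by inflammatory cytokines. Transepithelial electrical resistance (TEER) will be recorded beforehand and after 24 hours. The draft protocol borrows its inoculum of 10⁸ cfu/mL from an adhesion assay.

Consider what happens between the two readings. Bacteria multiply as N = N₀ × 2ⁿ, where n counts doublings, until they approach a ceiling. Ten doublings turn 10⁵ cfu/mL into about 10⁸. Carbohydrate can give a small inoculum a large advantage, whereas a large one approaches the ceiling regardless. Heavy loads can also worsen barrier loss during challenge. Joint protection may therefore peak low and disappear above 10⁷.

It follows that the developer should begin around 10⁵ and test every tenfold step from 10³ to 10⁸, with and without carbohydrate, under cytokines. Include carbohydrate alone.

Let R be final TEER divided by baseline, and use a known protective treatment plus cytokines as the reference. Then protection is P = 100 × (R_test − R_cytokines)/(R_reference − R_cytokines). Choose the inoculum maximizing P_both − P_bacteria − P_carbohydrate.

Cytokine-free TEER cannot substitute, since an overdose may show only under stress. A pH near 5 can accompany protection.

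Evidence for the low optimum is narrow and concerns another strain and challenge. Extend the range if an endpoint wins, and repeat independently.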